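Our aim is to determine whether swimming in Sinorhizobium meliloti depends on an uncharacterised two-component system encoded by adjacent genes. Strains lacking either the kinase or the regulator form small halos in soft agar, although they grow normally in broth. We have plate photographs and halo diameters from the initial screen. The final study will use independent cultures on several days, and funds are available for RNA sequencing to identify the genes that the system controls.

The primary comparison will be between the wild type and a mutant lacking both genes. Matching single mutants cannot settle the question, because a kinase left alone may phosphorylate other regulators, and a regulator left alone may accept phosphate elsewhere without being switched off. Either could shrink halos even if swimming does not need the system. Complementation would rescue in both cases, since it returns the partnership along with the function.

1. We will build both singles and the double as unmarked, in-frame deletions that leave no functional domains.
2. Each single will receive its missing gene, and the double will receive both, at near-native expression. The wild type and all three mutants will have empty-vector controls.
3. All strains will be assayed together. We will estimate the double's difference from the wild type and each single, with 95% confidence intervals and day as a block. We define a meaningful defect in advance as a 15% reduction in diameter.
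4. A defective double that is rescued by both genes will show that normal swimming needs the system. An interval excluding a meaningful defect will show that it is dispensable under these conditions. A nonsignificant difference alone will be inconclusive. If we cannot obtain the double, we will report only that losing either gene impairs swimming.
5. If only the singles are defective, we will return each gene separately to the double. Renewed impairment will implicate the unpartnered protein, and a phosphorylation-site variant will test for phosphotransfer. We will measure expression of the remaining partner and neighbouring genes to detect overexpression or construction artefacts.
6. The candidate regulon will come from comparing the double with the wild type. Changes confined to the singles will be listed as possible side effects.

Evidence for interference by a leftover partner is sparse, and cross-talk remains a proposed explanation, which is why step 5 is included. A normal double would not exclude redundancy or a role in other conditions.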